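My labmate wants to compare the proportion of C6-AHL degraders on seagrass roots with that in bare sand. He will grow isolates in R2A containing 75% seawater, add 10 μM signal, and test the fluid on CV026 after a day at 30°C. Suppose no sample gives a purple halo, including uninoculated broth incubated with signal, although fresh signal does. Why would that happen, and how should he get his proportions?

This medium can do exactly that. Both R2A and casamino acids medium in 75% seawater can eliminate the CV026 response to C6-AHL over a day without being inoculated. His plan could make both habitats seem full of degraders and hide any real difference.

The reason is not known. The broth might be alkaline enough to inactivate the signal, an idea that has not been tested, or it might hinder the biosensor's growth or pigment production. A blank from uninoculated broth does not settle which.

Taking the medium away helps in either case. He should keep R2A for growing the isolates, harvest them at 24 hours, and suspend each drained pellet in 0.5 mL of 1× phosphate-buffered saline with 10 μM C6-AHL. The suspensions should shake overnight at 30°C beside a cell-free tube of the same solution before the supernatants go onto CV026. A batch counts only if that tube gives a strong halo.

Since previously secreted enzymes are discarded, his measure will be activity in pelleted cells. He should confirm the hits and compare the habitats on that basis.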